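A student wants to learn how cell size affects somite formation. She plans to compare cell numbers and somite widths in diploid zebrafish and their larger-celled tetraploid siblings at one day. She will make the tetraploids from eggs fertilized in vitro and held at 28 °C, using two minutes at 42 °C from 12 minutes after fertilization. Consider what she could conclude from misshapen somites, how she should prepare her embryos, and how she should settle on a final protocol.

What would a hasty conclusion get wrong? It would blame cell size for defects that may come from the shock, whose harm depends on its timing.

Which preparation should she try? She should start heating at 18 minutes. Among tetraploids that stall and then cleave normally, this leaves more looking normal at one day than nearby times do.

What decides the protocol? More usable embryos per egg are not guaranteed, so she should split several clutches between 12 and 18 minutes, and switch if 18 gives more normal, confirmed tetraploids per egg treated.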